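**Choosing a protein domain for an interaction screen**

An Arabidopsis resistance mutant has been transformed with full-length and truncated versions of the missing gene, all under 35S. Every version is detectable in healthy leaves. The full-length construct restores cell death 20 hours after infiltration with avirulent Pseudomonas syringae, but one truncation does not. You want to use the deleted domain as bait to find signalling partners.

**Possible problem:** The truncated protein may be scarce when it is needed. Output from 35S can go down, remain steady or go up within a day of infiltration. Evidence for declines is limited, and differences between labs are unexplained, so test each construct before choosing bait.

**Action:**

1. Harvest the infiltrated leaves at the 20-hour scoring time. Use wild type and at least two independent lines per construct, with time-matched mocks and an untreated baseline.
2. Quantify transcript and protein through a region shared by the native and all transgenic versions. Use references validated during infection.
3. Divide infected transgenic by mock transgenic to obtain retention.
4. Divide infected transgenic by infected wild type to obtain overexpression. Native gene induction can eliminate an apparent transcript excess.

**Decision:** Pursue the domain if the truncation fails despite being as abundant in infected leaves as a full-length protein that rescues. Reduced levels can still complement, so a drop alone does not explain failure. If the truncation is scarcer, find better-matched lines first.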